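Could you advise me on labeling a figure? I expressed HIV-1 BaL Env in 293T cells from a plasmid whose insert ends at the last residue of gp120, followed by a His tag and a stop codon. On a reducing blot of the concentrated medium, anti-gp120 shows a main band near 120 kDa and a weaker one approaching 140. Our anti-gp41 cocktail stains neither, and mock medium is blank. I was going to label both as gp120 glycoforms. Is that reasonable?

Yes, go ahead with that label. An upper band that fails to react with an anti-gp41 cocktail deserves suspicion when cells express full-length Env, because such cocktails can miss uncleaved gp160 migrating around 140 kDa. Your insert stops before gp41, so these cells cannot make that precursor, and an antibody to the membrane-proximal region of gp41 would have nothing to find. Variable glycosylation is the ordinary explanation. Bracket the two bands together, state the construct boundaries in the legend, and count both if you estimate gp120 yield.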